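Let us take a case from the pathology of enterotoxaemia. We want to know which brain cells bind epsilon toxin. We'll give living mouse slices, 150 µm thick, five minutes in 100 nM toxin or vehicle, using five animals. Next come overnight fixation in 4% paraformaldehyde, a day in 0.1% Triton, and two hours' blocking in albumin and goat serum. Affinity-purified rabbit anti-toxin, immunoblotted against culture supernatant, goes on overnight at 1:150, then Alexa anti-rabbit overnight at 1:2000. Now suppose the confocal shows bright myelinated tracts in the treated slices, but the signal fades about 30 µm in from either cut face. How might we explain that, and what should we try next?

We are most likely seeing toxin bound to myelinated tracts, with limited reagent penetration confining the signal to the surfaces. Our next step is to cut thin sections across the thickness of a treated, fixed slice and stain the newly exposed interior.

The geometry is our clue, because the signal follows distance from a cut face, which has no anatomical meaning. Antibodies are large, and fixed myelin remains a considerable barrier after mild Triton treatment, even with overnight incubations. The toxin is smaller, but had only five minutes to enter, and binding near the surface would slow its advance. Light scattering alone would dim a stack progressively away from the objective, so it could explain two bright faces only if we had turned the slice over to image each.

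Could the antibodies simply be recognising something in myelin? Any such molecule would be equally present in our vehicle slices, which receive the same antibodies and would be just as bright. Cross-reactivity therefore cannot explain staining that depends on adding toxin.

If our thin sections stain evenly from edge to edge, the toxin reached the centre and our detection fell short, so we should section before staining from now on. If the two bright rims persist, toxin access was the limit, and we should identify the binding cells within that outer zone, using oligodendrocyte and axonal markers. In neither case does the dark core imply that deeper cells cannot bind toxin.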